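Dear student,

You could easily conclude that old rats have lost much of their ability to weaken synapses, if you tested their brain slices four hours after cutting. Wait until six hours and they nearly match younger adults. The response develops after slicing, more slowly in aged tissue, for reasons still unproven. Giving every sample the same time can therefore disguise a difference in pace as a difference in capacity. Keep that in mind as we turn to your project.

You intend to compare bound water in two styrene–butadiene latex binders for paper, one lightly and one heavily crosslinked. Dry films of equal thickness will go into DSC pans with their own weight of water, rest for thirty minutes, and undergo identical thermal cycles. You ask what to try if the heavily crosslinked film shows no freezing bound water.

Your schedule is evenhanded, but it catches both samples at a single early moment, when whichever changes more slowly will look deficient. Adding water starts your clock, as cutting does for the slices, and the tighter network may be your aged tissue. You could credit crosslinking with excluding water that it merely delays.

I can only suspect this for your binders. In dried acrylic latex, however, wetting in the pan and promptly cycling leaves the freezing bound peak absent and total bound water some 15–50% low, probably through incomplete penetration. The working wait there is a week, far beyond what slices need.

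So immerse weighed pieces of both films in plenty of deionized water for seven days before loading, and weigh spares daily. A delayed peak should then emerge on cooling. If it doesn't, soak longer, and if either film is still gaining mass, label your values with the soak time.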